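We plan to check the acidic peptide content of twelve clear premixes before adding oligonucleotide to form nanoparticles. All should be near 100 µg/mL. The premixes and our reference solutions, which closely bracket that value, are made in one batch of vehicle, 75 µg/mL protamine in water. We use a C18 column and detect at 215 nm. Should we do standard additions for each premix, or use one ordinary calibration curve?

An external curve assumes that the instrument returns the same share of analyte from references and unknowns. Surfaces along the flow path can upset this by holding back more from one kind of solution than from another. Acidic peptides can behave that way: with little protamine present, some stays behind until the next injection, so peptide-only standards make protamine-containing samples read high.

That bias needs a difference between the vials, however, and yours share one vehicle. No particles have formed to consume any protamine, and the peptide concentrations are all similar, so no dilute sample will follow a concentrated one.

Standard additions would therefore multiply your injections for no gain. Run the reference solutions as they are, fit one curve, and read all twelve premixes from it.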